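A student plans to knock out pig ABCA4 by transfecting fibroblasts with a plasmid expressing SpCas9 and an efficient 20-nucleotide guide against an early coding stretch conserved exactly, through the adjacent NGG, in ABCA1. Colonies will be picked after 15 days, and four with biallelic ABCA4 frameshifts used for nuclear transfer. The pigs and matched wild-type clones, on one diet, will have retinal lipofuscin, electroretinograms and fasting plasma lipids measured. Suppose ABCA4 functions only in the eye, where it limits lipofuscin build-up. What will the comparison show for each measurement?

Cas9 recognises a sequence regardless of which gene contains it. Because the whole protospacer and its NGG are present in ABCA1, that gene is a second full target. To leave the comparison unaffected, it would have to escape editing in cells where both ABCA4 alleles were cut and misrepaired. That is unlikely, since those colonies are selected for high Cas9 activity. Most should carry ABCA1 indels, often on both alleles, and nuclear transfer passes these to every tissue.

Cutting at other, mismatched sites is a much smaller concern. It is generally less efficient, would tend to differ among the four colonies, and would have to hit a gene relevant to these measurements.

ABCA1 exports cholesterol and phospholipid to apoA-I, which is essential for forming HDL. Losing both copies causes a Tangier-like state, while losing one roughly halves HDL. In-frame alleles may retain some function, so severity could vary by colony.

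The edited pigs should therefore show increased retinal lipofuscin as they age. Electroretinograms may be nearly normal early, with delayed dark adaptation or reduced amplitudes later, although the premise does not fix that outcome. Fasting lipids will probably differ markedly, with very low HDL cholesterol and apoA-I, lower total cholesterol and possibly higher triglycerides. That difference would come from ABCA1 loss and would not show a systemic role for ABCA4. ABCA1 also handles lipids in the retinal pigment epithelium, so even the eye findings would be confounded. The student should choose an ABCA4-specific guide, or sequence ABCA1 and clone only colonies with both alleles intact.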